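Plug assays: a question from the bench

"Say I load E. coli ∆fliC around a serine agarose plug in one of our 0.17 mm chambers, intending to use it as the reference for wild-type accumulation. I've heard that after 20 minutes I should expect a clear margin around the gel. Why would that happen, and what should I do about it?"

The margin does appear, and it accompanies loss of swimming, but its mechanism is unsettled. Non-swimmers might not cross stagnant liquid around the gel, or a thin agarose skirt might keep them outside the imaged plane.

1. Do not record repulsion, because the margin reflects motility rather than a response to serine.
2. Do not divide by ∆fliC counts there, because near-zero values overstate attraction.
3. Take your reference from wild type at a buffer plug and background-matched ∆tsr at a serine plug, because both swim without accumulating.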